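Anyone counting RNA with fluorescent beacons would assume that they merely mark it. Yet at higher doses they can raise its abundance in some cells, probably by stabilising it. A second counting method agrees, because it counts the same enlarged pool.

Similarly, bafilomycin blocks the last step of cellular recycling so that turnover can be measured, but also raises a starting signal, probably through oxidants. Against that raised baseline, starvation's effect looks too small. Both tools alter their subject, even in the controls, which brings me to your plan.

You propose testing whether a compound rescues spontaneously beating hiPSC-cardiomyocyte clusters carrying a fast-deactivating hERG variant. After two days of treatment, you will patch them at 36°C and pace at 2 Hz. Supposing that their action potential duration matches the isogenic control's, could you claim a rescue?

Your stimulus, like those reagents, reaches every group. Pacing can erase a duration difference, probably by starting beats before the variant's late-diastolic depolarisation develops. Fast pacing also loses clusters with long action potentials, so a useless compound could look curative.

Weaker pulses would still dictate timing, so you need beats with none. Include untreated variant clusters, and record 1–2 minutes of spontaneous activity without holding current. Compare duration, take-off voltage and upstroke velocity, checking cycle length. Then pace near 1 Hz, slower if possible, and report capture. Claim rescue only where an untreated difference exists and treatment removes it.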